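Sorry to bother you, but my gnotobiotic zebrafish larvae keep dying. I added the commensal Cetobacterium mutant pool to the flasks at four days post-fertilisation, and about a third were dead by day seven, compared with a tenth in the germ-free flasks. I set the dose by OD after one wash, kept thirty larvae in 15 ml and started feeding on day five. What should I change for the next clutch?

My best bet is too much bacterial growth fouling the water, especially once food goes in. Your stocking density is reasonable, but leftover food feeds the bacteria, which lowers oxygen and raises ammonia. One wash may also leave some spent medium behind.

For the next clutch, wash the cells three times in sterile embryo medium and compare your current dose with tenfold and hundredfold dilutions. Around 10^5 CFU/ml is a sensible target. Plate the inoculum anaerobically, since OD also counts cells killed by air. Feed sparingly, change half to two thirds of the medium daily, and remove dead larvae promptly. If you finish on day seven, skip feeding, as the yolk will carry them that far.

To find the cause, include unfed, heat-killed and wild-type groups at your original dose, ideally with three flasks each. Rescue without food points to fouling, while deaths with heat-killed cells suggest excess bacterial material or carryover. If only the live pool kills, streak it aerobically and anaerobically to look for a contaminant before blaming the mutants.

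Should the lower doses colonise poorly, try the original dose for a few hours, then rinse the larvae into fresh medium. Count deaths daily, because losses before feeding implicate the inoculum.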